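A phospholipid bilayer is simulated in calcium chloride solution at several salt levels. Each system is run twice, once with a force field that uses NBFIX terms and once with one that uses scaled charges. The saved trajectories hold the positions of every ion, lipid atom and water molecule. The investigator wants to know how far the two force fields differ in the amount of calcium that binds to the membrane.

The calcium at any depth is the sum of two populations: ions coordinated to lipid, and hydrated ions in the water that penetrates the headgroups. A density profile records only that sum. NBFIX adds short-range repulsion, which moves ions from the first population to the second without necessarily changing their depth. On phosphatidylcholine, it can therefore resemble charge scaling in profile while binding far less.

Separating the populations requires a distance. For each ion, let d be its minimum periodic distance to any phosphate or ester carbonyl oxygen. The first coordination shell ends near 0.325 nm, which you should confirm from the first minimum of each model's calcium–oxygen radial distribution function. Hence:

Bound per lipid = (frame-averaged number of ions with d < 0.325 nm) / (lipids in both leaflets).

Binding also drains the solution, so equal added salt does not mean equal conditions. Plot each run against its bulk concentration, 55.5 M × ions/waters in the region farthest from the bilayer.

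Phosphatidylserine offers carboxylate oxygens as well, so include them in d. With that lipid, NBFIX need not bind less.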